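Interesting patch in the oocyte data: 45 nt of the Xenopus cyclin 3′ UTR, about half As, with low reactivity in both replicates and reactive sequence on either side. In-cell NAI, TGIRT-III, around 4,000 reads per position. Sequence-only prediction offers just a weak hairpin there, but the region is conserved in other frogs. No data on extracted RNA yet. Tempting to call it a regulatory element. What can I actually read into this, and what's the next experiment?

For now, you have a reproducible patch of low signal in a conserved region, which isn't enough to call it structured or regulatory. I'd consider three explanations, in this order:

- The assay may be missing As. With NAI and TGIRT-III, A can give the weakest signal of the four bases, making an unpaired A-rich patch look structured in both replicates. This may vary by protocol, so check As in known loops elsewhere in your data, then compare the patch with its flanks with As excluded. Quiet As among reactive Us suggest bias, while all four being low against their own baselines suggests protection.
- A protein may cover it. That is plausible in an oocyte cyclin UTR, so look for nearby CPEs, Pumilio sites and the polyadenylation signal.
- It may be paired, possibly with a distant partner that a local fold would miss. Fold the whole UTR and look for compensatory changes among the frogs.

Check the DMSO rates too. At 4,000 reads, a 0.2% rate is only eight events, so trust the regional trend more than individual positions.

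Next, I'd probe gently deproteinized oocyte RNA alongside the in-cell sample, using about 100 mM NAI and matched DMSO controls. Split each between TGIRT-III and SuperScript II with 6 mM manganese, aiming for at least 10,000 reads per position. Signal that returns with SuperScript II indicates detection bias, while signal that returns only after extraction suggests protein binding or a cell-dependent fold. If it stays quiet throughout but reacts in a denatured control, RNA structure is the best explanation. Leftover in-cell RNA would let you compare the enzymes straight away, and DMS is a good independent check on the As.

If protection holds up, test function by injecting luciferase reporters carrying the wild-type UTR or a length-matched replacement of the patch, leaving known motifs intact. Compare translation and RNA levels before and after progesterone maturation. A difference there would justify calling it regulatory.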